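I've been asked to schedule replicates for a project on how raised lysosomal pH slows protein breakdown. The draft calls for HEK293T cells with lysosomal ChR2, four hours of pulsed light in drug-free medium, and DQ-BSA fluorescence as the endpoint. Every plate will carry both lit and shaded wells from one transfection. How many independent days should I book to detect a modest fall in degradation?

Variation between transfections is the usual headache, but pairing lit and shaded wells on each plate deals with that. What bothers me is that the calculation assumes a direction, and the direction comes solely from the channel's ability to pass protons. Where a pump is still working, a new route for ions can change the pumping as well as the leakage. Cations leaving may reduce the opposing voltage, allowing the pump to more than make up the loss.

Nobody has proved that mechanism, but with V-ATPase uninhibited, ChR2 does acidify HEK293T lysosomes, and DQ-BSA degradation goes up. More replicates would only make us more confident in the false claim that raising pH speeds digestion.

So the tool has to change before I count days. Despite conducting protons, ChR2 raises lysosomal pH only under pump blockade, and we want no drugs. I'll substitute the chloride pump NpHR3.0, which raises pH and lowers DQ-BSA degradation. The first session goes to confirming that lysosomal pHluorin brightens within one to three minutes of 594 nm stimulation. Next comes a paired pilot with 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which these cells tolerate for six hours. I'll check pH at four hours too, since persistence isn't established, and set the number of days from the scatter in that NpHR3.0 pilot.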